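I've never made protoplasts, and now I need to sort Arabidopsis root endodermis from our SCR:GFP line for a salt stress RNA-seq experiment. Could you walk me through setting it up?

Start with an unstressed practice sort. Grow a few thousand seedlings per sample on nylon mesh over vertical plates for five or six days, so you can transfer them together to salt (typically 140 mM NaCl) or control plates.

Chop roots into 1.5% cellulase and 0.1% pectolyase in 0.6 M mannitol with 10 mM KCl, 0.1% BSA and 2 mM each of MES, calcium chloride and magnesium chloride, pH 5.5. Shake gently for an hour, filter at 40 microns and spin at 200 g for six minutes.

Using a 100 micron nozzle and wild-type protoplasts for gating, sort several thousand cells straight into RLT.

Digestion itself induces stress genes, so process controls alongside all three or four replicates and flag published protoplasting-responsive genes. Check beforehand that GFP stays endodermal under salt.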